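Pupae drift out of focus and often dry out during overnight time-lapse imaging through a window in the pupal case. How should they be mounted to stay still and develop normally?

Stick the pupal case down firmly, put the exposed tissue against a coverslip with a thin film of halocarbon oil, and enclose everything in a humid chamber. Drying shrinks the pupa, so it is probably causing much of the drift too.

Assuming these are Drosophila, I would mount them like this:

- Collect white prepupae and age them at 25°C. Mount after head eversion, from about 14 hours after puparium formation, because earlier movements defeat most mounts.
- Clean and dry the case, then press it onto double-sided tape on a slide, with the tissue of interest facing up.
- Open the smallest window you can. Discard any pupa that leaks haemolymph, since it will slowly collapse.
- Build spacers on either side from four or five stacked coverslips, adjusting until the top coverslip just touches the tissue. Squashing distorts development.
- Smear a trace of halocarbon oil on that coverslip, lower it and anchor it to the spacers. Keep oil off the spiracles.
- Surround the pupae with wet filter paper, clear of the tape, inside a ring of vacuum grease with a small air gap.

On an inverted microscope, place the window down on a trace of oil in a glass-bottomed dish, secure the case with tape, and add wet tissue before closing the lid.

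Let the mount settle on the stage at 25°C for 30 minutes, and allow an extra 10 to 15 µm at each end of the stack. Avoid water immersion unless you have a dispenser. If drift persists, image a mark on the coverslip. If that moves too, use hardware autofocus and steady the room temperature. If only the tissue moves, recheck humidity and use image-based autofocus.

Mount several pupae per night and keep them humid afterwards to check that they eclose. If unimaged neighbours emerge but imaged ones don't, reduce the light dose. If both fail, suspect injury, compression or too little air.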